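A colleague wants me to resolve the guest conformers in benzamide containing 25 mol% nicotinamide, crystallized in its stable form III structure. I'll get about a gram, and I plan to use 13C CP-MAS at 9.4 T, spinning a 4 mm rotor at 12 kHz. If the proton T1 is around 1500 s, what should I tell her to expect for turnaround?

On this setup, 36,200 scans can be enough to separate two conformers by fitting. At 1.3 times the present T1, that means more than two years. At a T1 of 1 s, it means about 13 hours.

That second figure is a realistic hope. Half an hour in a ball mill at 30 Hz with 1.6 mol% anhydrous CuCl2, and no liquid, can give such a drop in this material without altering its powder pattern. It helps that grinding favours form III anyway. Still, there isn't much evidence, and I don't know how much of the gain belongs to copper and how much to milling.

I'll keep a reserve and mill two portions, one doped and one plain. Both need diffraction against the reserve, a linewidth comparison and a recovery curve long enough to catch slow material. If both pass, the plain one wins. Any population ratio she relies on will need independent confirmation, since milling might nudge it.

I'll tell her to expect preliminary checks and then, if a portion passes, one overnight run.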